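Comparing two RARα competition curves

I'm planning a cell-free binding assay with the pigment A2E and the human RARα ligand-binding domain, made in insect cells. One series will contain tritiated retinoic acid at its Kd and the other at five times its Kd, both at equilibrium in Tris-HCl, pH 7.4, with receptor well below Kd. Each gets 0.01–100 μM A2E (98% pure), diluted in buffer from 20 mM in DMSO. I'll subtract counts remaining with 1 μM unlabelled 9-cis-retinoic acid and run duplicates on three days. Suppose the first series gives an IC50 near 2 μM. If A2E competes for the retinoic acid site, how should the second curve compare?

Let's start with the competition equation. With negligible ligand depletion, we have IC50 = Ki(1 + L/Kd). Our first series gives 2 μM = 2Ki, so Ki is 1 μM, and raising the tracer to five times Kd changes the multiplier from two to six.

Now suppose we reached the wrong conclusion with clean controls. Our 9-cis-retinoic acid tubes define background, but they can't tell us why adding A2E lowers binding. Working backwards, we reach the dilution step, where DMSO rises along with the pigment. Could the solvent be responsible? We have 0.5% at 100 μM A2E, but only 0.01% at 2 μM and 0.03% at 6 μM. It would have to halve binding at one part in ten thousand, which is implausible when such assays commonly tolerate around 1%. Matching DMSO across tubes is easy, but it shouldn't move our midpoints.

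That same step puts a greasy cation into water, where aggregates might capture anionic retinoic acid. To explain our IC50, they would need to remove about two thirds of the free tracer at 2 μM A2E. That is more credible than a solvent effect, particularly towards the top of the range, and it could also shift the curve rightwards. Nothing given shows that it happens, though, and it bears on proving competition from a shift more than on predicting what a true competitor does. Unusually steep curves would prompt us to check for tracer capture without receptor.

So, if A2E competes for the site, we expect the second curve to lie about threefold to the right, with an IC50 near 6 μM and the same Ki of about 1 μM. Starting specific counts should be about 1.7 times higher, because occupancy rises from one half to five sixths. Once normalized, the curves should be parallel and approach the same nonspecific floor.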